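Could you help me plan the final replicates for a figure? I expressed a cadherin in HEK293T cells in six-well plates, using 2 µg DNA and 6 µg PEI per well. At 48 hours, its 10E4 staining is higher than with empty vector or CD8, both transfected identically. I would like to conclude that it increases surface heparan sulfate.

Every well received PEI, which promotes heparan sulfate internalization. Your cadherin could outstain both controls just by slowing that loss, even at matched doses.

Run all three plasmids with Lipofectamine and PEI side by side, add untreated cells, and harvest together without trypsin. Verify that Lipofectamine with empty vector leaves staining unchanged and that surface cadherin is similar across reagents. An increase with both, exceeding untreated cells, supports your conclusion. A return toward untreated levels seen only with PEI suggests protection, which you should report as PEI-dependent.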